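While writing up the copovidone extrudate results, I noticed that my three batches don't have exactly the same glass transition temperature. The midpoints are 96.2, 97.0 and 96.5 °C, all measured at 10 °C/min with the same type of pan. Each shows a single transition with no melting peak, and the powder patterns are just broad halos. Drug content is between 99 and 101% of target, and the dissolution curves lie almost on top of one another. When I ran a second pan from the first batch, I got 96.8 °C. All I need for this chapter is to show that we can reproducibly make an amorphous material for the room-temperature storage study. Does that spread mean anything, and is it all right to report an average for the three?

That spread is ordinary measurement scatter, and it is fine to report the average. Your two pans from the first batch differ by 0.6 °C, nearly as much as the 0.8 °C range across all three batches. Small differences in pan contact, residual moisture and baseline placement routinely move a midpoint that much.

Report 96.6 ± 0.4 °C (mean ± SD, three batches), using the original value from each batch. Mention the second pan separately as a repeatability check, since it isn't a fourth independent batch. You could write:

"Three independently prepared batches each showed a single glass transition (midpoint 96.6 ± 0.4 °C, mean ± SD, 10 °C/min), with no melting endotherm or Bragg peaks. A repeat measurement on the first batch differed by 0.6 °C. Drug content was 99 to 101% of target and dissolution profiles were closely similar, showing that amorphous extrudate could be prepared reproducibly."

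In the methods, state the pan type and whether the values came from the first or second heating. An overlay of the three thermograms and another of the powder patterns will make the case well, and you don't need further runs or a significance test.

These results also serve as the starting point for your storage study. Keep the DSC settings the same and record water content initially and at each pull, because copovidone absorbs moisture and that can lower the glass transition by far more than the scatter you have here.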